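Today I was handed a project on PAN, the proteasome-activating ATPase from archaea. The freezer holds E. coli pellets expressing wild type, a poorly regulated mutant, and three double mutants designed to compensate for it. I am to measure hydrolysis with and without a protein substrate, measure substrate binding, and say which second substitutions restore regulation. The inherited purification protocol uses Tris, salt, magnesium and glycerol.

Most people would run all five through that protocol together and call it fair. But identical buffers need not affect variants equally. Going without nucleotide could make a working suppressor look useless, and I cannot count on a short ATP incubation to undo that. Simply switching to ADP would still give me only one view, and might lower yield or binding.

I will therefore split all five pellets before lysis and carry one set through with 1 mM ADP in every buffer, sizing column included. The other set gets the same buffers minus ADP.

I need a dye assay for yields, as ADP distorts ultraviolet readings. Carryover equals buffer ADP divided by the dilution factor, so I will top up all reactions to the same level.

Within each condition, I will compare double mutants with their parent and wild type for basal rate, saturated rate, fold stimulation, binding and release, then repeat with fresh preparations. Rescue under just one condition gets reported that way. The precedent is only one enzyme, so I will start by piloting wild type and the parent.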